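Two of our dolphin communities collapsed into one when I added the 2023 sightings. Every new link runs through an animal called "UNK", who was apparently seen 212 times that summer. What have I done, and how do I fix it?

"UNK" is almost certainly the field code for an unidentified dolphin. Your script has treated all those unknown animals as one very sociable individual, which now joins the two communities. It's easily fixed.

1. Confirm the code with whoever entered the 2023 data. Seeing UNK twice in one encounter, or in two places at once, also settles it.
2. Leave the raw file alone and remove those records in your script, before building the association matrix. Drop only the UNK entries, keeping the identified dolphins in those encounters and the original group size counts.
3. Sort all IDs by number of sightings and look for other placeholders, such as "unk", "UNK1", "CALF", "?" or blanks, in earlier years too.
4. Recalculate the association indices, then rerun the community detection and any permutation tests, since these all included the false animal.

As every new link runs through UNK, your two communities should reappear. If they don't, check that the old data still give two with the same settings, then look at the photos behind any remaining links between them.

To stop it happening again, have the script accept only IDs in your master catalogue and print whatever it rejects. That will catch typos too, along with new animals awaiting a catalogue entry.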